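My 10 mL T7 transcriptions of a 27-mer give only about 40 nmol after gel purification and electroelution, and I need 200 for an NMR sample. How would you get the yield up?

I'd optimise magnesium first, since 200 nmol from 10 to 20 mL is realistic. Check crude reaction against a known standard on a gel to see whether synthesis or recovery is limiting.

1. Screen 25 µL reactions with 4 mM each NTP and 15 to 40 mM MgCl2, then vary polymerase and template (0.2 to 1 µM).
2. Include fresh DTT, 0.01% Triton X-100 and pyrophosphatase, try 8% PEG 8000, and incubate for four hours at 37 °C.
3. If abortives dominate, start the transcript with two guanines. For overlong products, use 2′-O-methyls on the template's two 5′ residues.
4. If recovery is poor, crush and soak the eluted slices overnight, and use concentrators of 3 kDa or less.

Even doubling the yield gets you there with 25 mL.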